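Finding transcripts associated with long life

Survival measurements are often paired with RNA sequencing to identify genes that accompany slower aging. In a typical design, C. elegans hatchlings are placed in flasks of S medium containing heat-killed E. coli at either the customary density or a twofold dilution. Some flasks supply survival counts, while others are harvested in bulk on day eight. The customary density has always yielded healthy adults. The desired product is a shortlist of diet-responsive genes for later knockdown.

Such a shortlist is useful only when the harvested populations share a life stage. Larvae withstand dilution of live bacteria by a factor of tens, yet with heat-killed cells a factor of two can divert them into dauer. Sequencing would then contrast larvae with adults, and no statistical adjustment could separate diet from stage.

Accordingly, feed every flask at the customary density through development. Wash and pool the young adults, assign the two diets, and count harvest age from that point. Keep food preparation and crowding uniform.

If larval nutrition is itself the subject, measure the limit directly, as the twofold figure is only weakly supported. Follow hatchlings for a week on the actual batch at 200, 100, 75, 50 and 25 percent, with live-fed counterparts. Record maturation daily and test suspected dauers for survival in 1 percent SDS. Commit to sequencing only at densities where almost every animal becomes adult, and recheck new batches. Picking scattered adults from an arrested flask merely replaces the stage difference with selection bias.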